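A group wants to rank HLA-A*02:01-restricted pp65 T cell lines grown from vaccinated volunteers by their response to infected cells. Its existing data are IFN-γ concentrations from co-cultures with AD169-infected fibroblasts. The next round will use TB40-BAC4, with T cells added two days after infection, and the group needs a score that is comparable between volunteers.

Start with what produces a reading. Uninfected targets give background, U. Peptide-loaded targets give P = U + R, where R is the line's response to ample epitope. Infected targets give I = U + fR, where f is the fraction that infection elicits. Rearranging gives f = (I − U) / (P − U).

That fraction depends on displayed epitope, which reflects antigen supply and HLA survival. Below the T cells' threshold, f is about zero, so no fixed factor converts between strains. AD169's unusually plentiful pp65 probably crosses the threshold before evasion acts. With less pp65, TB40-BAC4's US11 apparently suffices to keep display below it at 48 hours, even with IFN-γ pretreatment and without US2, US3 or US6.

Every volunteer could therefore score zero. Measure I undiluted, retain AD169 controls, and confirm that targets can be recognized using an HLA-C*07:02-restricted IE-1 clone on fibroblasts carrying both allotypes.

This explanation is inferred, and laboratories' results vary. Engineered T cells present from infection can respond, so pilot timing, dose and effectors separately before ranking anyone.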